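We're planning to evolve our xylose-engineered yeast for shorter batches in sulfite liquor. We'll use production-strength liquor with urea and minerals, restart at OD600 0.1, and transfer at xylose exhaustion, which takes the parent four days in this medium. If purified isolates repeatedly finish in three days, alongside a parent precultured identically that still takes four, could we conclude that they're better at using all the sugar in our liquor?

With an economical medium, I always ask whether it carries cells through the whole job, since abundant sugar doesn't guarantee enough of everything else. Yeast evolved on urea and minerals can become tolerant yet stop short of xylose. The probable reason is that underfed cultures quit before reaching it, so its use earns no reward.

For that to happen, passages have to end with the xylose uneaten. Your parent already finishes it in this very medium, and you transfer only when it's gone. Every cycle thus includes the phase that you care about.

So yes, you could conclude that the isolates finish the sugar faster under the conditions tested. Go ahead in production medium, and rank them by time to exhaustion.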